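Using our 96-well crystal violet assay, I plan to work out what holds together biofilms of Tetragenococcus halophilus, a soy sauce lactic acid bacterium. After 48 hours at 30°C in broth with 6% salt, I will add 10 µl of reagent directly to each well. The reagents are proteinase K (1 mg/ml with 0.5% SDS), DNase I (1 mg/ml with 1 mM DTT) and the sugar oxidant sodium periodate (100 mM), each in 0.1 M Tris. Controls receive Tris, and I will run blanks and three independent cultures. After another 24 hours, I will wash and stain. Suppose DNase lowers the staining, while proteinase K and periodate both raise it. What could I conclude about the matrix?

The tempting reading is that DNA holds the biofilm together while protein and polysaccharide do not. But crystal violet reports whatever binds dye and survives washing, so we need to consider what each mixture does before we stain.

Periodate cleaves neighboring hydroxyl groups, and it also attacks amino alcohols, which include Tris. With both at 100 mM, the buffer can consume much of the oxidant in the stock tube, releasing formaldehyde. We may therefore be adding a fixative that helps cells withstand washing while leaving their sugars largely intact. The Tris control would not reproduce that reaction.

The proteinase brings SDS with it. If our wells hold 100 to 200 µl, the final concentration is roughly 0.025 to 0.05%. Dodecyl sulfate is negatively charged, coats proteins and pairs with positively charged crystal violet, and high salt lowers its solubility. Staining could rise even while protein is being digested, and cell-free blanks would miss detergent held by biomass. The cells are also alive when treatment begins, so over 24 hours they could feed on released peptides, build matrix under stress or lyse and release sticky DNA.

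Could DTT similarly explain the DNase result? It falls to about 50 to 90 µM in the well and oxidizes over time, which makes substantial dispersal unlikely. It can inactivate DNase I by reducing its disulfides, but that would weaken a real effect rather than create a false decrease.

We could conclude, with moderate confidence, that extracellular DNA contributes to biofilm attachment or accumulation. The two increases would neither establish nor exclude a role for protein or polysaccharide, because the risk of reagent artifacts is high. To judge those components, we should treat washed biofilms for an hour or two, and reformulate the reagents as detergent-free proteinase K and fresh periodate in acetate, each against its own vehicle.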